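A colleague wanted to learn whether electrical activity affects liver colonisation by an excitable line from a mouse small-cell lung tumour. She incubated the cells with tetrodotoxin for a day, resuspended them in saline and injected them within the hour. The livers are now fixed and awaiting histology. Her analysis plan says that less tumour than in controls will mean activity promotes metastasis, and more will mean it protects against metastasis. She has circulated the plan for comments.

These livers cannot settle the question, because inhibition ended when the cells went into saline. After a day of silence, excitable cells can rebound, and prompt injection probably just moves that rebound into the animal. A heavier burden could therefore mean that activity drives metastasis.

She needs inhibition that continues during growth. She should express PSAM4-GlyR with luciferase and confirm that the ligand uPSEM817 silences her line. She can then compare cells with and without this chloride channel, each given vehicle or ligand at 0.3 mg/kg intraperitoneally, five days a week. Dosing from day three tests outgrowth, while seeding requires inhibition from injection. If withdrawing ligand makes activity overshoot, she should shorten the gaps. Support in animals is limited, so a pilot should come first.

Meanwhile, she should label the existing group as possibly stimulated and measure phospho-CREB in cultures before, during and repeatedly after toxin exposure. Reduced growth under verified, sustained inhibition, with unaffected controls, would show that firing promotes metastasis even if her pretreated cells produce more tumour.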